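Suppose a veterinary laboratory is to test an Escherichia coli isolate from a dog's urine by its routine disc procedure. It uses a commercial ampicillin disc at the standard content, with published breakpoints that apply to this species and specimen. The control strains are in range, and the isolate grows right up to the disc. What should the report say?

Drug diffuses outward, its concentration falls with distance, and growth resumes where too little remains to inhibit. A less susceptible isolate therefore gives a smaller zone, and breakpoints convert diameter into a category.

Reading a blank this way can fail when screening peptides at unvalidated doses, since one cyclic peptide inhibits at a low dose and gives no zone at tenfold more. Here, however, the disc content is already validated against breakpoints, and the controls pass. No dilution series is needed. Record the disc diameter as the reading and report ampicillin resistance.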